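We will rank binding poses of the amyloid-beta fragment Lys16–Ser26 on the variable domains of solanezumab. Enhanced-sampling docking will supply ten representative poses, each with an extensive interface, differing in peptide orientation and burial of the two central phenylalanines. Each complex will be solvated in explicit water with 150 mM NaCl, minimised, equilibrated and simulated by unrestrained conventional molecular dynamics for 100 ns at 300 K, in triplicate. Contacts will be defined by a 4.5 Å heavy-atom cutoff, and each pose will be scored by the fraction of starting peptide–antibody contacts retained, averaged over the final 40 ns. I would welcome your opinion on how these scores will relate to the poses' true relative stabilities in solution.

Let's put two clocks on the board. Our runs last 100 ns, but how long does a wrong pose survive? With a rough association rate of 10⁷ per molar per second, even a millimolar binder stays for about 100 µs, a thousand times longer. We only need loosening to lower the score, but pulling out a buried phenylalanine or shifting register plausibly costs 5 to 8 kcal/mol. With nanosecond attempts, that takes microseconds to nearly a millisecond. Triplicates give us just 0.3 µs.

Next, what does move in time? Exposed side chains and termini fray within nanoseconds, and badly packed poses may slip. However, we have preselected extensive interfaces, so most cores should hold. The score then saturates: poses differing by several kcal/mol both retain most contacts, and a correct pose with floppy ends can trail a compact decoy.

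We should therefore expect bunched, high scores, perhaps roughly 0.7 to 0.9, that track true stability poorly. A collapse counts against a pose, but survival says little. To separate them, we could repeat at about 400 K with the antibody framework restrained, check the survivors by free-energy calculations, and use the crystallographic solanezumab–peptide pose as our benchmark.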